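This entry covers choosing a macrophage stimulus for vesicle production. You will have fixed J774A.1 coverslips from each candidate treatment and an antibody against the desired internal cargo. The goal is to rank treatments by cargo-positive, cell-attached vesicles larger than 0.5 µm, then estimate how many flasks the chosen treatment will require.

Permeabilize with only 0.0015% SDS plus 0.0006% Triton X-100 in PBS.

1. Apply this for 8 minutes at room temperature. Vesicles can come off at just 0.01% SDS plus 0.004% Triton, so routine 0.1% Triton could make your best stimulus look unproductive.
2. Wash once, gently, and stain without detergent, because attachment remains fragile.
3. Divide transmitted-light counts after staining by those after fixation for each treatment, because unequal retention distorts rankings and this recipe has little validation.
4. Treat stained counts as lower bounds when planning flasks, since about half the vesicles may still disappear.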